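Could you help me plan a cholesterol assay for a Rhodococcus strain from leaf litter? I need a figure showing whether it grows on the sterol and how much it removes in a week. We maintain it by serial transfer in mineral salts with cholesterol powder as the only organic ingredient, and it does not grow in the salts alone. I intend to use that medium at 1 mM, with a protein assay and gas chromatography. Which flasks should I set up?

Your maintenance medium will do. Delivery becomes a concern when an aerobic actinobacterium appears inactive on cholesterol or testosterone, since some strains respond only with tyloxapol or methyl-β-cyclodextrin, and some also need extra substrate. Yours keeps growing through transfers on cholesterol alone, so it evidently needs no such help.

Set up three treatments: cells with cholesterol, cells without cholesterol, and cholesterol without cells. Wash the inoculum to limit carryover, and prepare enough flasks to harvest duplicates at the start, at midweek and on day seven.

Extract entire cultures for chromatography, using parallel flasks for protein. Sampling only the liquid would leave behind crystals and sterol stuck to cells, making removal look greater than it is.

At each harvest, calculate the percentage removed as 100 × (1 − cholesterol in the culture ÷ cholesterol in the uninoculated flask). Plot it alongside protein, including the cholesterol-free values. Repeatable removal together with a clear protein gain over that control documents growth on cholesterol. Go ahead with this one medium and give its composition in the legend.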